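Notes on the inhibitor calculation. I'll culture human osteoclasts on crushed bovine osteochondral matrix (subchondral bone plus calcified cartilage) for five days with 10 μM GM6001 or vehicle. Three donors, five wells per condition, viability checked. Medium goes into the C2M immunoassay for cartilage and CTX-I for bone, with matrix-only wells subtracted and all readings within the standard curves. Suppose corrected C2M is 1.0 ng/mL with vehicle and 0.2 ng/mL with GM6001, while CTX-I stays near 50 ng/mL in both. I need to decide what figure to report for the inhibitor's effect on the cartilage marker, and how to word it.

The reduction is (1.0 − 0.2)/1.0, or 80%, with background already subtracted and both readings in range.

Bone fragments are abundant here, so could they be supplying the C2M signal? The antibody targets a specific MMP cleavage end in type II collagen, which makes substantial type I recognition unlikely. Also, if C2M were simply tracking bone resorption, it should have stayed flat along with CTX-I. Any steady cross-reacting contribution can be no larger than the remaining 0.2 ng/mL, and removing it would only increase the percentage inhibition. The pattern fits the expected enzymes, since MMPs generate C2M while CTX-I comes mainly from cathepsin K, which GM6001 spares.

I'll calculate the reduction for each donor from its five wells, then give the mean and spread with n = 3.

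The wording will be: "GM6001 (10 μM) reduced background-corrected C2M release by 80%, from 1.0 to 0.2 ng/mL over five days, while CTX-I remained near 50 ng/mL, indicating that osteoclast-mediated release of this cartilage marker is largely metalloproteinase dependent."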